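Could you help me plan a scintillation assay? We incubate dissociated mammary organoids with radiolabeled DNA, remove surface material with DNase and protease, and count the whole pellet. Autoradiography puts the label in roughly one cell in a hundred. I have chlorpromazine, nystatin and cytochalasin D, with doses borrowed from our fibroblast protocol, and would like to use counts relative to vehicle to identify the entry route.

Choose your doses by membrane leakage first. The counter adds up label from every cell, and although a drug can block uptake only in your rare cells, it can let DNA leak into all the others. Surface digestion does not reliably remove that label.

The drug-to-vehicle ratio is roughly r + kd/f, where r is the share of true uptake remaining, f the fraction normally taking up DNA, d the newly leaky fraction, and k the DNA per leaky cell relative to an uptake-competent cell. With equal loads, just 1% leakage would conceal a complete block.

1. Confirm f by confocal imaging of fluorescent DNA after protease stripping.
2. Titrate several drugs per pathway in the organoid cells, because doses that spare fibroblasts may injure them.
3. Include an impermeant dye during DNA exposure to estimate d, and take k from probe brightness.
4. Count pellets only where kd/f is far below the drop you seek.

These safeguards are reasoned but untested, so check whether labeled cells become more common on your autoradiographs. Accept a route only when independent inhibitors repeatedly lower internalized label.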